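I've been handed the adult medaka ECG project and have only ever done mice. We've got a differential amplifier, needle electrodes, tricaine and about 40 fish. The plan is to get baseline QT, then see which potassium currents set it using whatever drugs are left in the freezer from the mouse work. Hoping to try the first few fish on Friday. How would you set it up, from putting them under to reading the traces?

Get E-4031 or dofetilide before Friday. Fish ventricles generally depend on IKr, so mouse staples like 4-AP may do little.

1. Anaesthetise in about 150 to 200 mg/L tricaine buffered to pH 7.
2. Place the fish belly up in a damp sponge, perfusing the mouth with aerated anaesthetic at a steady 26 °C.
3. Insert needles about 1 mm deep, between the pectoral fins and 2 to 3 mm caudally. Ground the sponge.
4. Start at 1000× gain, 0.1 to 500 Hz and 2 kHz sampling, repositioning until T waves are clear.
5. Record five minutes of baseline, then inject drug intraperitoneally or try 10 µM E-4031 in the perfusate. Include vehicle controls, since tricaine slows the heart.
6. Average beats, measure QRS onset to T end, and correct using your own QT/RR relationship.

Practise on five fish. If uptake is doubtful, use isolated hearts.

The IKs blocker JNJ303 prolongs zebrafish action potentials while barely blocking their IKs channels, and medaka may be similar. Before crediting IKs, check in paced hearts that your blocker lengthens late repolarisation and acts more strongly after E-4031.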